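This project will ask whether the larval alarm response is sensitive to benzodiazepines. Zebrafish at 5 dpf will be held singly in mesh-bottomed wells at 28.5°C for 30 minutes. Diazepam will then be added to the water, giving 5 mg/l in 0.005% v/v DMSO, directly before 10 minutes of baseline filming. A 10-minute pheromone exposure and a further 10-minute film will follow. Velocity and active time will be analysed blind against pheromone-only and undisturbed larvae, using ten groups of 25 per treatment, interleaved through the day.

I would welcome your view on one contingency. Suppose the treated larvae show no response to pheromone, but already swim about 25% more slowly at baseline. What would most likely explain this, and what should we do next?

The slowing appears before any pheromone is given, so it reflects the treatment itself. Diazepam at 5 mg/l is about 18 µM, a substantial concentration of a lipophilic drug that larvae absorb within minutes, and enhancing GABA-A signalling readily reduces swimming. The comparison groups apparently receive no DMSO, but 0.005% is twenty times below the 0.1% routinely used as a larval vehicle, so the solvent is not a credible cause of a 25% drop. Interleaving deals with time of day, and all groups share the wells and acclimation.

The slowing does affect how the missing alarm response is read. Larvae that retain three quarters of their speed are far from immobile, so there should still be room to detect a change in either direction. However, a mildly sedated larva may respond less to any stimulus. The result would show that diazepam suppresses the response at this dose, while leaving open whether the effect is specific to alarm.

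The most likely explanation is mild sedation by diazepam. The next step is a lower dose series, for example 0.1, 0.5, 1.5 and 5 mg/l, each with and without pheromone, with responses measured against each group's own baseline. Include a tap or light-to-dark stimulus to check general responsiveness. A dose that blunts the pheromone response while sparing baseline swimming and that second response would support an anxiolytic-like action.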